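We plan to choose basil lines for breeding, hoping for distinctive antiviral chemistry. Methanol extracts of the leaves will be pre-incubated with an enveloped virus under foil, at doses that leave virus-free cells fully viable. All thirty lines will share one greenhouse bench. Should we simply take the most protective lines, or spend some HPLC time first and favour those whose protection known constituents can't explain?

Best answer: Toxicity is the usual objection to such rankings, but your virus-free viability requirement covers that. What matters more is that you want something distinctive from samples with a shared chemical background. When part of that background is very active, small differences in its amount can decide the order.

In green leaves, the candidate is pheophorbide A, formed from chlorophyll. One part per thousand can account for an extract's entire effect on an enveloped virus at 50 µg/mL, foil notwithstanding. You could spend seasons breeding for leaves that merely yield more of a commonplace pigment.

Take your second route, and include this compound however small its peak. Not every lab sees the same effect, so establish its potency with your own virus, cells and lighting in three independent dilution series. Quantify it in each line at 650 nm against an authentic standard, and use the curve to predict protection at each dose. Dilute wherever the prediction approaches 100%. Don't reject lines just for containing it, since most probably will. Shortlist those that give over 80% protection and beat their prediction by more than the combined uncertainty of measurement and curve.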